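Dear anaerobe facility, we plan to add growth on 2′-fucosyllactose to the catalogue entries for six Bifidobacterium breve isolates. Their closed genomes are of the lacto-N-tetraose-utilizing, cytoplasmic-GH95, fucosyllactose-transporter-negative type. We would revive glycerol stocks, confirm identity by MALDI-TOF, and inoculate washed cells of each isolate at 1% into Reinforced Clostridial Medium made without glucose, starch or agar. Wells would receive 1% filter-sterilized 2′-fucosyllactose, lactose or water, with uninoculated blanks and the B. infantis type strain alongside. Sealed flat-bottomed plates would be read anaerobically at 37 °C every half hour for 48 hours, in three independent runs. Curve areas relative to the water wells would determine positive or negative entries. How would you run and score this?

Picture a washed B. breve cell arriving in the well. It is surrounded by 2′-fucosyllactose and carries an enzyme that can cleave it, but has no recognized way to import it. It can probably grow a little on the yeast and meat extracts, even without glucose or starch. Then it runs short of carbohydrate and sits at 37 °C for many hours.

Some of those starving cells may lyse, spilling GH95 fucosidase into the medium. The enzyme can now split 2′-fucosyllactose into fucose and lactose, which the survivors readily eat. In a carbohydrate-starved pure culture, however, I would expect any such gain to be slight and late, and easy to tell from the full growth in the lactose wells. Washing and a 1% inoculum likewise leave little sugar to carry over.

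Since negatives are the likely outcome, could we trust them from a single medium? A basal medium can hide oligosaccharide use even when a simple sugar supports good growth. That is a real concern when an apparent non-user has a way to reach the substrate, through either a secreted fucosidase or a fucosyllactose transporter. These isolates have neither. Their GH95 is cytoplasmic, and because the genomes are closed, the transporter is not hiding in an assembly gap. Using lacto-N-tetraose does not imply that they can import fucosyllactose. A negative would therefore agree with their biology and give no reason to try another medium.

I would run the plates as planned. Provided the blanks stay clear, each isolate grows on lactose and B. infantis grows on 2′-fucosyllactose, we subtract the water-well area and enter a positive for a substantial excess, well beyond replicate variation, across the three runs. Otherwise we enter a negative for growth in this medium at 37 °C over 48 hours, which is what I expect for all six.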